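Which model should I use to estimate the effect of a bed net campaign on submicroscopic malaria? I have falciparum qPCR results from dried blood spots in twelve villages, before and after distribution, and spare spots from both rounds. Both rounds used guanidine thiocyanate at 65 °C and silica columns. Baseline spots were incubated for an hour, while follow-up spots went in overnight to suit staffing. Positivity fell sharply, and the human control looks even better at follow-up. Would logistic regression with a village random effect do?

Re-extract before modelling. Overnight lysis can make scarce Plasmodium DNA undetectable while improving the human control, which could mimic a successful campaign. Incubation time is completely confounded with survey round, so regression cannot separate them.

Lyse the spare follow-up spots for one hour and purify immediately, with a low-density parasite spot and a blank in every batch. Evidence for this loss comes from one laboratory, so check it by comparing parasite Cts at both durations on at least three weak positive spots, in duplicate. Then fit your model to the one-hour results.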